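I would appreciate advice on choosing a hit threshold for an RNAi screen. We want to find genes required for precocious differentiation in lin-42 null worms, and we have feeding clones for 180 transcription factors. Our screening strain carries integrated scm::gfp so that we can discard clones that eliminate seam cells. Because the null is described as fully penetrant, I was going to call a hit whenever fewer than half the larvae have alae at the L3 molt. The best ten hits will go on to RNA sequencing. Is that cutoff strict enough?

With that strain, even empty vector would probably count as a hit. Full penetrance describes the unmarked null, and scm::gfp alone can remove nearly all its precocious alae. Seam numbers remain normal, so your filter would let these false hits through to sequencing.

Settle the strain before the cutoff. Grow marked and unmarked nulls on empty-vector bacteria, hatching them onto food without crowding. Plate more than four times the number needed, since most arrest young. At a verified L3 molt, score about 20 of each by DIC, and compare both any alae and complete alae using Fisher's exact test. This check matters because the evidence for suppression rests on a single null allele.

If the marker lowers either fraction, screen unmarked animals and count seam cells afterward in the marked line. Alternatively, try elt-5::his-24::mCherry, which appears to preserve penetrance, and validate it the same way. Do not switch to mlt-10::gfp, which also suppresses.

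Then set your threshold against empty-vector controls in the actual screening strain, and confirm every hit without a reporter before paying for sequencing.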